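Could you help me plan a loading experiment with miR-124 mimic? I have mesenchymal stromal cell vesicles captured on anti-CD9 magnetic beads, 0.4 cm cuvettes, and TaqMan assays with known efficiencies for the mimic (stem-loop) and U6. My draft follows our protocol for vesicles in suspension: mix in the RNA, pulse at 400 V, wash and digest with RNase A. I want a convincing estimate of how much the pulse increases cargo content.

The usual first move is to copy the suspension protocol and rely on cleanup. But beads adsorb mimic, which partly survives digestion. With loaded cargo L and background B, your pulsed-to-unpulsed ratio is roughly (L + B)/B, so a large background conceals loading. Extra RNase helps little, and extra washes cost vesicles.

1. Block before adding cargo, which matters most. Suspend the beads in half the final volume of electroporation buffer with 25 µg/mL poly(A) RNA for 5 minutes at room temperature.
2. Add the remaining buffer, then mimic to 10 ng/µL.
3. Check buffer alone for arcing, then compare 0, 400 and 1,200 V using short pulses. The last gives 3 kV/cm and will probably load best.
4. Transfer into 5 mM EDTA and chill on ice for 45 minutes.
5. Wash once with 200 µg/mL RNase A in Tris-EDTA, then rotate in fresh solution for 20 minutes at room temperature.
6. Calculate enrichment as E_mimic^ΔCt_mimic / E_U6^ΔCt_U6, where E is amplification per cycle and ΔCt is unpulsed minus pulsed, both blocked.

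These values come from one system, so check that blocking reduces unpulsed signal. Test encapsulation with detergent plus nuclease, because pulsing can create resistant aggregates.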